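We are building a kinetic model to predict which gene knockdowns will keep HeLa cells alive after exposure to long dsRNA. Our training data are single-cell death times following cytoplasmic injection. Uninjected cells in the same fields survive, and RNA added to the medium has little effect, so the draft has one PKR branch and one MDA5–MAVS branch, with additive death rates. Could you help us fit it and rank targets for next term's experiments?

A ranking from that model would omit TRIF and assign its contribution to cytosolic sensors, however well the curves fitted. In HeLa, fast and complete killing after injection also requires TRIF and acidic endosomes. PKR's translation block removes short-lived cFLIP, allowing the endosomal signal to activate caspase 8. Your bystanders and medium-treated cells keep making cFLIP, so their survival cannot justify dropping that input. Settle the model's structure before fitting it.

1. Collect death times between 3 and 24 hours for injected parental cells and knockouts of TRIF, PKR, both, and MAVS. Keep the whole curves, because final counts can mask partial rescue. Expect incomplete rescue without TRIF, full rescue without both, and little change without MAVS.

2. Record further curves after a six-hour exposure to 20 µM chloroquine and, independently, 20 mM ammonium chloride. Attribute protection to endosomes only if G3BP1 and TIAR still gather in stress granules.

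3. Measure the interaction, which matters most for your predictions. In PKR knockouts expressing gyrase B–PKR, use 10 nM coumermycin as one input and 5 µg/ml extracellular poly I:C as the other. The latter should produce nuclear IRF-3 but no granules. Run a kinase-dead control, and escalate coumermycin to verify that killing plateaus. Additive death rates predict S(both) = S(PKR) × S(poly I:C), where S is fractional survival. Lower survival that returns to this prediction without TRIF calls for an interaction term.

4. Constrain that term with immunoblots of cleaved caspase 8 and the two cFLIP isoforms. Verify that cycloheximide or cFLIP silencing sensitises cells to extracellular RNA, and that cFLIP overexpression partly offsets dual stimulation.

If these checks hold, let TRIF-driven death rise as cFLIP declines, retain a PKR-only route, and then rank targets. Keep TLR3 provisional until you have deleted it. Leave RNA transport into endosomes unspecified, since its mechanism is unknown, and revalidate before predicting beyond HeLa.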